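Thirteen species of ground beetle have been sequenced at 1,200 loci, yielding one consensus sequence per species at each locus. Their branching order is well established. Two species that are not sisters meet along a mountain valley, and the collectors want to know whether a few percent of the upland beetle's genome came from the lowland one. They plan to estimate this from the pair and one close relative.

Fit bpp to triplets, five-species sets and all thirteen beetles, running the larger sets with and without major gene flow elsewhere. The reason lies in how the alignments arise.

Each locus follows a genealogy shaped by divergence times, population sizes and gene flow. A recipient lineage traces back through the donor with probability φ. If φ is 0.03, only about 36 of 1,200 loci take that route, and ordinary ancestral variation already produces discordant trees.

Single sequences constrain some population sizes poorly, and a consensus can blend two haplotypes. Both are suspected, though unproven, sources of error. Omitted exchanges also alter genealogies. Changing the species or events therefore changes the background against which this small excess is judged, so intermediate sets should include the lineages involved in major exchanges.

Under a uniform prior, Prior(φ<ε)=ε, giving the Bayes factor B ≈ ε/Posterior(φ<ε). Use ε=0.01 and check 0.001. Even B>100 is conditional on the fitted model. Require that support in every version, including the full set, and treat conflicting verdicts as unresolved.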